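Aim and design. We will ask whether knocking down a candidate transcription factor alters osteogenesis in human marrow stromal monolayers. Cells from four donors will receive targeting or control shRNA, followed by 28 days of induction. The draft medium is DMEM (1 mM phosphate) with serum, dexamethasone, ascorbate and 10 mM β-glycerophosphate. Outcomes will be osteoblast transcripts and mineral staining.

Exposure. We will replace β-glycerophosphate with 3 mM sodium phosphate, prepared at pH 7.4 from the dibasic and monobasic salts, for 4 mM total. Release from the ester resets with feeding, differs by donor and accelerates with differentiation, so a knockdown that slows differentiation also changes phosphate exposure. Markers shift with dose, probably responding in part to dissolved phosphate itself.

Verification. Because laboratories have obtained conflicting results, the first run will compare no supplement, 3 mM sodium phosphate, and 3 and 10 mM β-glycerophosphate in two donors and cell-free wells. Medium phosphate will be assayed before and after feeds.

Outcomes. Transcripts will be compared between knockdown and control within each donor, including induced cultures without added phosphate. Stains remain positive when mineral composition is off, so day-28 layers will be fixed and washed in Tris-buffered solutions, extracted in 1 M HCl (37 °C, 48 hours) and assayed colorimetrically. A molar calcium-to-phosphate ratio well below 1.63 probably reflects precipitation.

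Decision. Absent mineral, a low ratio or cell-free deposits in the verification run will trigger a dose adjustment. Otherwise we will proceed at 3 mM.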